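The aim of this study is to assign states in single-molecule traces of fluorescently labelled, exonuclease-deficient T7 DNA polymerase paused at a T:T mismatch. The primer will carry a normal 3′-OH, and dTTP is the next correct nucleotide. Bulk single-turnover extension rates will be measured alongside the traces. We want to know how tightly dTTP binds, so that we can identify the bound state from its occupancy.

The rate midpoint will be reported as Km and will not constrain occupancy. In this system it is over ten times the dideoxy-primer net Kd, despite hyperbolic rates and rapid release, so using it would likely underpredict binding. The dideoxy value cannot substitute, since that primer probably tightens binding, although not enough to explain the gap.

We will record normal-primer stopped-flow fluorescence with matching label, buffer, free Mg2+ and temperature, compare release with extension, and fit the traces jointly with product formation. States will be assigned against the occupancies predicted by the simplest adequate model, which we will report with its Kd.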